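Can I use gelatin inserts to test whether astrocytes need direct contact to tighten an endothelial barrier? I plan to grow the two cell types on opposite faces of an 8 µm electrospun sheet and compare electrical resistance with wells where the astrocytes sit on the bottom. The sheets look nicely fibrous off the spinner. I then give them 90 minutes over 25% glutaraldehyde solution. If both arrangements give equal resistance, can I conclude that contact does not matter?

That conclusion could mistake a sealed membrane for a biological result. Water in the vapor can weld bare gelatin fibers together, blocking cell processes before your experiment begins.

Secure the porosity first. Electrospin a polyvinylpyrrolidone (PVP) layer around 175 µm deep, add your gelatin directly, and desiccate. Run your usual exposure on the whole stack, at room temperature in a closed vessel inside a fume hood. You might expect softening PVP to clog the mesh, but it forms a film beneath distinct gelatin fibers, probably soaking up water as it does so.

That film supports the sheet while you clamp it, dry and unbent, into the insert. Soak the PVP away, quench for four hours in 2 M glycine, rinse twice with buffered saline, and equilibrate in medium before seeding either face.

This approach has had little testing, so include a gelatin-only sheet and size about 100 fibers before and after treatment by electron microscopy. Even with open pores, confirm that astrocyte processes actually reach the endothelium before interpreting equal resistance.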